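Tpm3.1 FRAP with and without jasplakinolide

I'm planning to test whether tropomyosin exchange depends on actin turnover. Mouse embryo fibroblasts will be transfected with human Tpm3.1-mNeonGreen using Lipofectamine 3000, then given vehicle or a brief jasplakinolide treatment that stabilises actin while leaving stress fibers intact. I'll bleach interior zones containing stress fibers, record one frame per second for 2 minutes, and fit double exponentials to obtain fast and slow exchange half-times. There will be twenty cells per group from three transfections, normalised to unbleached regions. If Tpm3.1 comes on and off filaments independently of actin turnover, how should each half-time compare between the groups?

Let's start with what the fit assumes. FRAP was developed for molecules diffusing in fairly uniform membranes, and reading its rates as binding kinetics requires a free pool that mixes much faster than it binds. Our zone contains both fibers and cytoplasm, so could the fast component just be free Tpm3.1 diffusing in? With a rough diffusion coefficient of 5 to 10 square micrometres per second and a bleach radius of 2 to 3 micrometres, we get a half-time of roughly 0.1 to 0.4 seconds. Most of that recovery is over by the first frame or two. Diffusion could contribute to a fitted half-time near one second, but would need to be roughly ten times slower to explain one of several seconds. It also should not depend much on jasplakinolide, so it would not create a difference between groups.

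We also assume that the tagged protein behaves like the native one. Tropomyosin binds cooperatively through head-to-tail overlaps, so a terminal tag could weaken binding and speed exchange. That limits how far we trust the absolute rates, but the same construct is in both groups, and clear stress fiber localisation would show that it still assembles.

Finally, we need the binding sites to stay put and remain available. Jasplakinolide binds between actin subunits, away from tropomyosin's surface track, so direct competition is unlikely. The treatment is brief and the fibers stay intact, so we have little reason to expect a large change in available sites.

If Tpm3.1 exchanges independently of actin turnover, we should therefore see essentially the same fast and slow half-times with vehicle and jasplakinolide, with both ratios near one. The slow half-time is the more telling comparison, because recovery that required actin turnover would become markedly slower or drop into the immobile fraction.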